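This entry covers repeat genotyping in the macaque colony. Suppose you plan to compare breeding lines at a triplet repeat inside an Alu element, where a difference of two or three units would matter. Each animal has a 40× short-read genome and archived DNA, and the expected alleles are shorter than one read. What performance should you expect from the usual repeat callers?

Check the calls against capillary sizing before comparing lines. At the human FXN repeat, also within an Alu, short-read callers can miscount or entirely miss longer normal alleles that fit within a read. That is a risk in macaques, but the human error rate cannot be assumed.

1. Size 12–24 animals by calibrated capillary analysis. Include expected long-allele carriers and apparent homozygotes, because a missed allele mimics homozygosity.
2. Use identical repeat boundaries for both methods, so that definitions don't create disagreement.
3. Score missed alleles and signed error (call minus capillary count) separately, since an offset correction cannot restore an absent allele.
4. Correct any constant offset and confirm it in new animals, to show that it generalizes.
5. Keep short reads if they meet your precision. If they miss alleles or err unpredictably, retain them for SNP haplotypes and move every animal to nanopore sequencing of gel-checked long-range PCR products. Use about 3,000 spanning reads each, one basecalling model and TRGT with read inspection. Because depth cannot remove bias, size a subset independently before calling those counts exact.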